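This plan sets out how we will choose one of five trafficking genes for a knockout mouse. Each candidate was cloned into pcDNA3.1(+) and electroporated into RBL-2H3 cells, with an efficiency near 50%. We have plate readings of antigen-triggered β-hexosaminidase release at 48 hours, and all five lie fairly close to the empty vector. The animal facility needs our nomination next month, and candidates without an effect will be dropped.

Nomination will wait for a repeat assay, because secretion from untransfected cells hides about half of each candidate's effect. Using the vector's neomycin resistance, we will apply 0.6 mg/ml G418 between hours 24 and 48 to every culture, including empty vector, then compare equal numbers of washed, viable cells. That brief exposure can bring expressing cells to nearly nine in ten and uncover overlooked effects. Support for it is limited, so an EGFP pilot will verify enrichment. No gene will be dropped unless a known enhancer scores positive alongside it.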